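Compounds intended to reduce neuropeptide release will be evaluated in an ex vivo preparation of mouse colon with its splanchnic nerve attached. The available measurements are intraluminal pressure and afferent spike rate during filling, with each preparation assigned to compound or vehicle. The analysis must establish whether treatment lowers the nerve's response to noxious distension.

These recordings usually come from 100-second ramps to 80 mmHg, which lack a detectable substance P contribution and can therefore miss active inhibitors.

We will instead infuse at 1 mL/h, recording two 40 mmHg references before treatment and one roughly 10-minute ramp to 120 mmHg during it. About a third of that response should be peptide-dependent. Firing above rest will be expressed as a percentage of the second reference's peak increase, and curve areas compared. Since supporting evidence is slim, negative findings will stand only if a parallel 10 µM aprepitant group shows inhibition.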